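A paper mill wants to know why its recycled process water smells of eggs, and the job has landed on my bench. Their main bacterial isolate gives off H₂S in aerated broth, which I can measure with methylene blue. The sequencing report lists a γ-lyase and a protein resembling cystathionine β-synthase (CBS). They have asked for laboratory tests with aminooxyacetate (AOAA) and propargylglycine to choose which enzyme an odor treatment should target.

Before calling either enzyme a target, I need to know which way it moves sulfide. The smell reflects what is made minus what is used. A bacterial CBS lookalike is often the cysteine synthase CysK, which uses sulfide up. AOAA attacks its pyridoxal phosphate cofactor, so with the lyase still running I should expect more H₂S, even at a low dose in nutritious broth. Targeting that protein could worsen the odor.

I'll start by sorting both hits by annotated reaction. Then I'll compare untreated cultures with 50 μM AOAA and, separately, 7.5 mM propargylglycine. I'll express sulfide per cell density, extend my standards well above the control level and titrate whichever compound acts.

I am borrowing this expectation from Shewanella oneidensis, where the drug's target is only inferred. If deleting our gene also raises sulfide, and restoring it reverses that, I'll advise the mill to leave this enzyme alone. A fall with AOAA could mean a true CBS or, at higher doses, lyase inhibition.

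Their stagnant tanks need separate tests, because anaerobic sulfite and thiosulfate respiration uses other enzymes.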